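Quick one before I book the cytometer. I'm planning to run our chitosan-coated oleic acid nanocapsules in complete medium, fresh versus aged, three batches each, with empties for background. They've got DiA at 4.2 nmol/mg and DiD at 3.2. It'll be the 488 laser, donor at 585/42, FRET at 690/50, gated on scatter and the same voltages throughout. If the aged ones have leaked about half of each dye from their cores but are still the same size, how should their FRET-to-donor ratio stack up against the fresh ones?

Your 690/50 channel will collect some light that isn't FRET, so the first thing I'd weigh is direct excitation of DiD. It peaks near 645 nm and absorbs very little at 488, where DiA absorbs strongly. With similar amounts of the two dyes, that contribution should be small. It also falls as DiD leaks out, so it won't hide the change. DiA's broad red tail will spill into that channel too, but as a fixed fraction of the donor signal, adding the same offset to both ratios.

The main effect is dilution within the core. Your loading is roughly 3–4 mM for each dye, which puts neighbours close to the Förster distance. Halving it at constant size increases their spacing by about a quarter, so transfer drops and each remaining DiA is less quenched.

The aged capsules should therefore have a clearly lower FRET-to-donor ratio than the fresh ones. Roughly half is a reasonable estimate, with a smaller drop in uncompensated data. Go ahead and book it.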